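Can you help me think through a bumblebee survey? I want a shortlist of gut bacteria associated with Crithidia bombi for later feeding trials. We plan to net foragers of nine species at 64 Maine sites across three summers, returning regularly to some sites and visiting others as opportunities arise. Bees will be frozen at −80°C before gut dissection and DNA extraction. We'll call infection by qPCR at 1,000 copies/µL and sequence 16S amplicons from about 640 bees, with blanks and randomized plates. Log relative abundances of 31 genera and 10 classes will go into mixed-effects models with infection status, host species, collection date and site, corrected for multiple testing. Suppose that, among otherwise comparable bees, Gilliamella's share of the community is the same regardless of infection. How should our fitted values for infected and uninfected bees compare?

The main question is whether infected and uninfected bees differ in some other way that the model would attribute to infection. Season is the obvious candidate, since Crithidia prevalence and gut communities can both change through the summer, and opportunistic visits sample dates unevenly. However, collection date is already in the model, along with species and site. A spurious association would require a substantial leftover pattern shared by infection and Gilliamella, such as matching midsummer peaks or year effects that the date term misses. Repeat visits help separate season from site, and infected and uninfected bees caught together provide direct comparisons. The remaining bias is therefore likely to be small, and plotting residuals by day of season and year would show whether a more flexible term is needed.

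A second consideration is that relative abundances are linked, so a bloom of another genus could lower Gilliamella's share without changing its cell count. That matters when choosing candidates for feeding trials, but the supposition here concerns the share itself, which is exactly what is being modelled. Crithidia should not dilute that share either, because it is a eukaryote whose DNA contributes essentially nothing to bacterial 16S counts.

The fitted Gilliamella values should therefore be about equal for infected and uninfected bees at the same species, site and date. The infection coefficient should lie near zero on the log scale, corresponding to a ratio near one, even if the raw group averages differ. Barring a chance false positive, Gilliamella should not make the shortlist.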